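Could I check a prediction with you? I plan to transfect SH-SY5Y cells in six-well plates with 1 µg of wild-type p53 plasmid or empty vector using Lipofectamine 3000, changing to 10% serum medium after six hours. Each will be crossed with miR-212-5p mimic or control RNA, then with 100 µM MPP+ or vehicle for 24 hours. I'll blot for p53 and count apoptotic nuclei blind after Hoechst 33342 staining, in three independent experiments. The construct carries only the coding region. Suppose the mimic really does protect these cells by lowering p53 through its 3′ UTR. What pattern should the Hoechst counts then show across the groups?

Your construct has no 3′ UTR, so the mimic can lower endogenous p53 but should leave the plasmid's output alone. That makes this a proper rescue experiment. I do wonder whether 1 µg of p53 plasmid will kill some cells by itself and look like lost protection. But your vehicle groups measure that, and the mimic and control RNA wells get the same plasmid dose. It would only hide protection if death approached a ceiling, which seems unlikely with a modest dose for a six-well plate and partial transfection.

So with empty vector, I'd expect few apoptotic nuclei in vehicle with either RNA, a clear rise with MPP+, and a smaller rise with the mimic, alongside less p53 on the blot. With p53 plasmid, vehicle counts may be somewhat higher with either RNA. Under MPP+, p53 plus control RNA should be highest, and p53 plus mimic should climb back towards it. The reversal will probably be partial, since cells that take up only the mimic stay protected.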